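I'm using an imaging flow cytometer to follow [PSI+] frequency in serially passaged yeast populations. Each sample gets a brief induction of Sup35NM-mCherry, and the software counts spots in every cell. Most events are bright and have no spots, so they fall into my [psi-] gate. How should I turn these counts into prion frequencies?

Your software registers a spot when aggregated reporter outshines the surrounding cytoplasm. With Sup35NM-mCherry, [PSI+] cells usually lack that contrast, probably because cleavage leaves much of the fluorescence in soluble fragments. Your gate can therefore hold both kinds of cell, however many events you collect.

Rerun the samples with Sup35NM-GFP or Sup35NM-TagRFP-T before calculating frequencies. Set gates using known [PSI+] and [psi-][pin-] cultures with matching construct, induction and acquisition settings. Treat spotless events as negative only once the instrument reliably finds spots in the positive culture.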